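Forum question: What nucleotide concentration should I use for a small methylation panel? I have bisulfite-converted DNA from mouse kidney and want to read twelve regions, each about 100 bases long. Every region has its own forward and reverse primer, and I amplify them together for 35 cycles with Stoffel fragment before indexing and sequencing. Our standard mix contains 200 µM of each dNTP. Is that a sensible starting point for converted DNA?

Best answer: Yes, keep 200 µM. Nucleotide concentration needs special care when Stoffel fragment and Ampligase fill and close inversion probes on converted DNA. There, more dNTP can mean fewer insert-containing circles, so people start at 5–50 nM. Results differ between labs, and anyone doing that should check by titration.

You are amplifying with primer pairs, so there are no circles to close or compete. PCR consumes far more nucleotide than a single fill, and nanomolar amounts would starve it. Run your usual mix with a no-template control and check product sizes.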